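An ecologist adding BES to lake water expects it simply to silence methanogens, so that the fall in methane production reveals their share. In oxygenated water, though, BES can also raise production, possibly through photosynthetic bacteria. The subtraction then undercounts methanogens, which have to be measured independently.

A kidney physiologist can make the opposite error with LC-1. Known as an inhibitor of one phosphate transporter, it also blocks two related ones. In human kidney membranes their work is added to the first transporter's account, although in mice they contribute too little to matter. In each field, the reagent reaches further than the interpretation allows.

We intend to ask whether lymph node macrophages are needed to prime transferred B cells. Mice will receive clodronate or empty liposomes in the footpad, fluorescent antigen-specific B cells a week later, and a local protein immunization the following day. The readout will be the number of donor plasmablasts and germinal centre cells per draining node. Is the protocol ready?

The protocol interprets a total as though treatment could move it by only one route. If a second route exists, its effect is silently included. Cells per node correspond to total methane or phosphate uptake, and the unmeasured contributor is the size of the B cell population. In the spleen, clodronate can reduce this profoundly, even twelve days after dosing, making every subset seem poorly primed. The reason is unknown and laboratories disagree, so neither a change nor its direction can be assumed in a node.

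Add a bead-based count of all B cells in each node, and report it separately. If treatment shrinks the pool, compare each donor subset as a percentage of B cells from the same node, using host B cells alone if donors are abundant. Since transfer follows depletion, also include unimmunized recipients of both treatments. Equal donor numbers in these mice would favour retaining counts, while equal donor frequencies would support normalizing.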